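You might think that a missing library means too little annealing. In subtractive hybridization, which enriches sequences that differ between samples, it can mean too much. A long first annealing improves enrichment but consumes the single strands needed for the second, leaving nothing that will amplify.

You might also blame a poor harvest of nuclei from frozen shrimp digestive gland on insufficient detergent. But thawing has already freed them, and detergent probably destroys what is exposed. The chemistry differs, but each treatment has been carried beyond the point where it helps.

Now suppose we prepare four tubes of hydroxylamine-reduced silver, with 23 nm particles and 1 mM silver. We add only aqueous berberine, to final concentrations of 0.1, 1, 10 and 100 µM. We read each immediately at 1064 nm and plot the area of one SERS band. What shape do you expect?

We are turning up something that prepares the sample as well as being measured, and such preparation can be overdone. Berberine is our annealing time or our detergent, and the enhancing aggregates are our library or our nuclei. Too little probably fails to neutralise the particles, while too much may reverse their charge and stabilise them again. If you drew a curve that rises and levels off, you have overpredicted the last two tubes, and might blame their preparation.

The analogies can't tell you where the turn comes, so here it is. Expect nothing at 0.1 µM, a sharp maximum near 1 µM, and a plateau several times lower at 10 and 100 µM. Monolayer calculations give anything from 0.2 to 5 µM, which is no help, and the 10 µM tube aggregates too. So take extinction spectra and find the strongest band near 700 nm. For your best spectrum, add one volume of 20 µM stock to nineteen of colloid.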